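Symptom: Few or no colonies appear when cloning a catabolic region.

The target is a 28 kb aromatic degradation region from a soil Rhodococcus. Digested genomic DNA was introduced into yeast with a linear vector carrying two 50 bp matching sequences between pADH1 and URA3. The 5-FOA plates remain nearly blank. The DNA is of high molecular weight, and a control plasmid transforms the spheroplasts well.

Blaming the 5-FOA and omitting it would produce reassuring colonies that mostly contain empty vector. A likelier fault is weak recombination through the short hooks. Their position accepts only about 130 bp, so relocate the homology as you lengthen it.

1. Amplify two boundary arms of approximately 1 kb from within the target fragment, preserving the outer genes' upstream regions.
2. Reduce the promoter-URA3 junction to a short linker bearing a unique restriction site.
3. Replace the old cassette with left arm, promoter, linker, URA3 and right arm, matching genomic orientation. Now 5-FOA still kills end-joined products, while true captures shed the cassette.
4. Cleave the linker. Transform with 0.1–0.2 µg vector and 2–4 µg genomic digest, selecting for the backbone marker on 1 mg/ml 5-FOA.
5. Confirm both ends and the interior by PCR, then check the restriction pattern.

This fix rests on limited Streptomyces experience, so run your old vector alongside it. Should empty plasmids predominate, test the uncut construct for 5-FOA sensitivity.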